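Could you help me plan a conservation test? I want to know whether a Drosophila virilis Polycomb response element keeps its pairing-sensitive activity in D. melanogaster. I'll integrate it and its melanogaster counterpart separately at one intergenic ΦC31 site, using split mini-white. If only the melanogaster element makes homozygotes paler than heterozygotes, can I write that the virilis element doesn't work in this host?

Most people would start by sorting the lines according to whether homozygotes are paler, but that could turn retained activity into an apparent loss. At some sites, your reporter by itself gives homozygotes several to roughly ten times the heterozygous pigment. An active element can cut that rise sharply without reversing it.

Add an empty-reporter line at your site. Measure background-subtracted head pigment in both genotypes of all three lines, using replicates matched for age and sex. Divide each element's heterozygote/homozygote ratio by the empty line's ratio, and show the underlying values. Scores near 1 indicate little or no pairing-sensitive silencing, while higher ones are read as activity. If the empty line rose ninefold and the virilis line threefold, the element would score 3 despite its darker homozygotes. That would demonstrate a greater fold reduction in homozygotes, though it would not prove pairing to be the cause.

An element can score high at one site and near 1 at another. Before claiming a loss, test several sites, each with its own empty reporter.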